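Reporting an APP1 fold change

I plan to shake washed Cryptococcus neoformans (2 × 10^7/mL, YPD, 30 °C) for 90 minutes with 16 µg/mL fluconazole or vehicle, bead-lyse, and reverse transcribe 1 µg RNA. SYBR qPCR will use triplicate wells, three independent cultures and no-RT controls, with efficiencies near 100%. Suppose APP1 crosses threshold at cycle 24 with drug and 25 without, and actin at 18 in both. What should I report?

Let's put the numbers up first. With fluconazole, APP1 minus actin is 24 − 18, or six cycles. With vehicle it is 25 − 18, or seven. That gives a ΔΔCt of −1, and with efficiencies near 100%, one cycle earlier means twice as much starting template.

Could we be looking at dying cells? For that to explain the result, a substantial share of the culture would have to be damaged, with APP1 RNA surviving about twice as well as actin RNA. Fluconazole is mainly fungistatic. It blocks new ergosterol synthesis, and the existing pool has to be diluted by growth before membranes suffer badly. Ninety minutes is less than a typical doubling under these conditions, so appreciable killing at 16 µg/mL is very unlikely. There is, however, ample time for transcript levels to respond.

We should also ask whether the reference moved. Actin would need to halve to create this ratio on its own, yet it crosses at cycle 18 in both samples from the same 1 µg RNA input. A real fall would have to be hidden by an opposite difference in input or reverse transcription across independent cultures, which is unlikely. Provided the no-RT controls are clean, the shift belongs to APP1 RNA.

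We would report that APP1 mRNA was approximately twofold higher, normalised to actin and relative to vehicle, after 90 minutes with 16 µg/mL fluconazole (ΔΔCt = −1, log₂ fold change = 1). Average the triplicate wells within each culture, calculate the interval from the three cultures on the cycle scale, and convert it to fold change. Describe this as increased transcript abundance, since the assay does not separate faster transcription from slower decay or measure App1 protein.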